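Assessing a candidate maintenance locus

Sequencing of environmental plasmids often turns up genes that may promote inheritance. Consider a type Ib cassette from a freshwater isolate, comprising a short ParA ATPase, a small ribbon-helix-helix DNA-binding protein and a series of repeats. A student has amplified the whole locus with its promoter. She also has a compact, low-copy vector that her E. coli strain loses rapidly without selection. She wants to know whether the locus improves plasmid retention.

Most people would clone the locus directly into the vector and compare its loss with that of the empty plasmid. Here, that is the right choice.

Direct cloning can mislead when the cassette is type IA. Its ParB spreads outward from parS and may silence replication or selection genes. Such a cassette should sit between lac operators, with lacIq on the backbone to supply enough LacI to obstruct spreading. The student's locus also has a ParA, but the deciding component is its partner. A type Ib ribbon-helix-helix protein assembles at its repeats and lacks the sliding clamp of type IA ParB, so barriers should be unnecessary.

Grow three independent cultures of each construct under selection, then transfer them to antibiotic-free medium. Sample at 0, 20 and 40 generations, spread on nonselective plates and replica plate onto selective agar. Retention equals the number of resistant colonies divided by the number tested. Consistently higher retention with the insert demonstrates stabilization. Similar loss curves mean that no stabilization was detected in this host, although the locus may still work in its native species.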